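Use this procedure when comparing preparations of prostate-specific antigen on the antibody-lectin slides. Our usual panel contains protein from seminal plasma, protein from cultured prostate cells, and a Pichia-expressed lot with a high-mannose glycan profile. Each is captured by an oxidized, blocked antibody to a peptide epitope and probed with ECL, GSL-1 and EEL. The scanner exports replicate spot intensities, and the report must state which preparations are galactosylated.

These intensities arise from all lectin binding to captured material, including binding outside the textbook specificity. Yeast protein showing only high-mannose N-glycans can react with all three lectins and can outrank galactosylated protein with ECL and GSL-1.

1. Do not assume the Pichia lot is negative, because cutoffs based on it can conceal true positives. Other groups report mixed results, so check it against buffer spots for each lectin.
2. Confirm equal capture by antibody and run dilutions, because rankings change with input. Compare where signal is rising.
3. Digest the test protein to obtain a matched negative. Use β1-4-galactosidase for ECL, α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1, or PNGase F for N-linked ligands. Include a mock digest, verify removal and recheck capture.
4. Calculate each cutoff as the mean of digested replicates plus three standard deviations. Investigate bright controls first, since they inflate it. Positives must exceed it and drop on digestion.
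5. Probe everything with microvirin, because high-mannose glycans make these signals ambiguous.
6. Report galactose only with galactosidase sensitivity or mass spectrometry, since PNGase F also removes high-mannose glycans.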